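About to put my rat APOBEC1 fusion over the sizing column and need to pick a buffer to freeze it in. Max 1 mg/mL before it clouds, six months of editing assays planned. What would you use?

I'd run the column in 20 mM HEPES pH 7.5, 150 mM NaCl, 10% glycerol and 0.5 mM TCEP, and freeze it straight from that. Fresh 1 mM DTT is fine instead of TCEP. Leave out EDTA, since the enzyme needs its zinc, and shift the pH if your fusion's pI is close to 7.5.

Pool the peak, avoiding the void, and stay at about 0.5 to 0.8 mg/mL. Spin for ten minutes at 4 °C, measure the concentration, then snap-freeze single-use aliquots of 10 to 20 µL in low-binding tubes. At −80 °C, six months is a reasonable expectation.

Watch the salt you carry into assays, because even 75 mM NaCl can suppress editing by purified rat APOBEC1. Aim for about 20 mM final, at 37 °C. For a 60 kDa fusion, 0.6 mg/mL is 10 µM, so a 1 µM reaction inherits 15 mM NaCl, which should be fine if the assay buffer adds little more. Keep that amount equal across tubes. Not every fusion may be this sensitive, so check yours once at 20, 50, 75 and 150 mM.

If it clouds in this buffer, try 300 mM NaCl and use less enzyme or desalt just before use. If freezing is what hurts it, try 50% glycerol at −20 °C. Before committing the whole batch, freeze and thaw one aliquot and compare its editing with unfrozen protein, keeping some of that RNA substrate as a benchmark for later months.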